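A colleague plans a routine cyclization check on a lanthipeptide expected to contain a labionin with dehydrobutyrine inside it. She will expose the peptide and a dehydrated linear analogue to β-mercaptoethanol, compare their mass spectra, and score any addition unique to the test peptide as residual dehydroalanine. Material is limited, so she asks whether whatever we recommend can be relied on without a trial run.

The scoring rule needs to change. In at least one scaffold, dehydrobutyrine immediately following the central labionin residue adds β-mercaptoethanol under mild conditions, yet stays unreacted in the linear analogue. A correct product can thus give exactly the pattern she would score as failure.

She should treat a separate portion with iodoacetamide, where +57.02 Da indicates free cysteine, and look for suppressed MS/MS cleavage within the rings. She should then use hydrolysis, derivatization and LC-MS to tell labionin from lanthionine plus dehydroalanine, which has the same mass.

Those are established structural tests, and she can adopt them without a pilot. She also needs no trial to stop treating an adduct as proof of dehydroalanine. What she cannot assume is whether, or how fast, her own dehydrobutyrine reacts, since the effect's reach across scaffolds and positions is unknown. Sampling confirmed product at one and five hours will tell her.

She should go ahead, reserving material for the structural tests first and basing her verdict on them.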